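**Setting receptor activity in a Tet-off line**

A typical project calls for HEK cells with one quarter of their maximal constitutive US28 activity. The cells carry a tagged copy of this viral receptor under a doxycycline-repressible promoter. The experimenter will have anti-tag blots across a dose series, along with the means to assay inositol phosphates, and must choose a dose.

Measure the signal at each dose against cells that lack the receptor altogether. The dose that leaves a quarter of the band will leave much more than a quarter of the activity. Even removing over 90% of US28 leaves about half the raw signal, although this rough figure comes from a single clone.

Set up untreated cells, a series spanning 1–1000 pg/ml doxycycline, and matched null cells. After labeling with tritiated myo-inositol, allow three hours of accumulation in 20 mM lithium chloride. Express inositol phosphate counts as a fraction of total incorporated label, and check that untreated cells exceed the null.

Relative activity is then (sample − null) / (untreated − null). The highest dose is no substitute for the null, because repressed cells cannot be assumed silent. Plot relative activity against protein, measured from several blot exposures.

Should the project also need an inactive condition, a knockout provides it. For the quarter-activity condition, choose the dose whose measured value is nearest 0.25, even if its band is barely visible.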